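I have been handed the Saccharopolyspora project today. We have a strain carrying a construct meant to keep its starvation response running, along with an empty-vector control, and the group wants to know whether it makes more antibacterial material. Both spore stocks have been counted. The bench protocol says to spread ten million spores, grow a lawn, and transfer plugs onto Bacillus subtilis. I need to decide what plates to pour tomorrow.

What will my control experience on that lawn? So many spores will probably exhaust the agar early, and hunger can turn on antibiotic production. The plate could give the control the very signal the construct is meant to supply, making a working construct look useless.

The inoculum is therefore the thing to change. I will dilute both stocks to 10⁴ viable spores per mL and spread 100 µL, giving about 10³ per plate. Every dish gets 20 mL of agar so that the food supply is equal.

I am borrowing this reasoning from ATP drain in Streptomyces, where the evidence is thin and labs disagree. To check it in my organism, I will also plate 10⁴ and 10⁵ spores and sample on several days. I want a condition where both strains grow reliably and the control barely inhibits, and I will repeat the comparison there independently.

Parallel cultures on cellophane will give me dry weights, in case a bigger zone just reflects more mycelium. If the zones match, as they may by 10⁵, I will compare extracts on one LC-MS instrument, since matching zones can conceal different chemistry.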